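Compare something only with its absence, and it gets credited with all the side effects of putting it there. That is my note from today's reading on fly larvae.

Genes are switched on in their muscles by a driver called Gal4. For unknown reasons, the driver alone can diminish the response to each packet of transmitter, and the nerve releases more to compensate. Against wild type, both changes look like the introduced gene's doing. The proper baseline keeps the driver.

What carries over is that supporting equipment belongs in the control. Now for my own job.

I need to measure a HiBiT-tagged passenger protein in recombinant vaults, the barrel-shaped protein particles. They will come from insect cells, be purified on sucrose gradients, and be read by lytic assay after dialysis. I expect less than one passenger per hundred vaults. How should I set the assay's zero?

The vault is my Gal4, the passenger is my introduced gene, and dialysis buffer would be my wild type. Any light arising from vault protein would inflate the occupancy, or invent it. I don't know that vaults give any, and flies can't tell me.

Still, untagged MMLV/VSV-G virus-like particles do read above buffer and untransfected medium in this assay, possibly through weak complementation by their own peptides. The zero for a scarce tagged component should therefore come from matched untagged particles.

I'll put about three independent batches with untagged passenger through the same gradients, and measure major vault protein separately. On one plate, I'll subtract buffer and then the untagged reading, scaled to equal vault input. Unless the remainder exceeds three standard deviations of those batches, I'll record the passenger as undetected above particle background.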